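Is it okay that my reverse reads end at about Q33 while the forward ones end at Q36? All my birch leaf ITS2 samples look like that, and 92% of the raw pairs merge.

Yes, that's completely fine. Reverse reads normally finish a little lower than forward reads on Illumina instruments, and Q33 still means only about one error in 2,000 bases. Merging 92% of raw pairs is very good for ITS2, and the same pattern across samples is what you'd expect from a healthy run.

Keep your settings, with no extra trimming to even out the scores. Provided the primers are already off, go on to chimera removal and taxonomy.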